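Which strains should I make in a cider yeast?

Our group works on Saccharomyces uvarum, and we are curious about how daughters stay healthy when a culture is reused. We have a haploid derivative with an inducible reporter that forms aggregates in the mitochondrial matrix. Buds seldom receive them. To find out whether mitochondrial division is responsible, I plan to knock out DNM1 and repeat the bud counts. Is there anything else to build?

Best answer: Build dnm1Δ fzo1Δ and base your conclusion on that. In S. cerevisiae, removing Dnm1 alone lets fusion weave nets that gather aggregates. Retention may then look normal or improved despite the loss of fission. Removing Fzo1 as well keeps the mitochondria tubular, which solves a problem that adjusting for inherited volume cannot.

Also make dnm1Δ mgm1Δ, whose matrix is thought to be interrupted, to examine any remaining clustering through the matrix. Start both strains from the DNM1 deletion to protect mitochondrial DNA, and save that parent as a shape control.

The evidence comes from one protein in one S. cerevisiae background, so image your strains every ten seconds to check their shapes and confirm that fission has stopped. Induce for about 90 minutes and watch the foci for at least as long again. Then score inheritance in 150–300 cells per strain, including comparisons at equal initial focus counts.

If the tubular mutants cluster foci more slowly and pass on more than wild type, remodeling probably contributes. Remember that both also lack fusion, and losing Mgm1 affects cristae.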